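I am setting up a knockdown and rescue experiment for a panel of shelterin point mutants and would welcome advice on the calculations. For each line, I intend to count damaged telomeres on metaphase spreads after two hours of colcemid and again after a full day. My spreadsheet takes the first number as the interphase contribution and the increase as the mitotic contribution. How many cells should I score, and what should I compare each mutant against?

The most useful change is to add untreated interphase cells for every mutant. Your spreadsheet assumes that mitotic deprotection begins after about four hours of arrest, yet you are mutating the complex that sets that delay. If it starts sooner, you could assign a mutant's entire 2 h excess to the wrong phase.

Per line, count 45 nuclei, 15 metaphases at 2 h and 30 at 24 h, in each of three biological replicates. Arrest with 100 ng/mL colcemid. Make sure that knockdown alone raises nuclear foci over control and that wild-type rescue brings them down.

Then give each replicate three columns, one per assay, containing the mutant mean minus the wild-type rescue mean. Do not subtract nuclei from spreads, whose detection differs.

An excess in the nuclear column means early metaphase foci may be carried over. An excess at 2 h without one in nuclei points to accelerated mitotic deprotection, and your subtraction would capture only later accumulation. If only the 24 h column is raised, your original calculation remains reasonable.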